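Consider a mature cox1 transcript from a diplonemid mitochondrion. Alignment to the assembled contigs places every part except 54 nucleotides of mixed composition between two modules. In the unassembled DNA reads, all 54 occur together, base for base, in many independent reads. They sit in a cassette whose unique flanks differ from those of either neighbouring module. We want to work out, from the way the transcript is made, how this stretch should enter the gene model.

Folding the stretch into a neighbour as an edited end would undercount the modules. The reason follows from how each kind of gap forms.

Modules are transcribed with flanking sequence, trimmed and joined. If a module end undergoes dense A-to-I and C-to-U editing, its cDNA shows G and T where the DNA has A and C, and an aligner stops early. Such a gap has two expected properties: its source directly adjoins a neighbour's match, and that source differs from the cDNA. This is why extending neighbours with those substitutions allowed can recover it.

If a chromosome is simply omitted from the assembly, its module also leaves a gap. Its source should then appear in the raw DNA reads with flanks of its own.

Our stretch has an exact copy in a separate cassette, as the second process predicts. At equal base frequencies, the chance of that match is 0.25^54 per position, which is negligible. We therefore assemble those reads, confirm both transcript junctions with RNA reads, and add one module as usual.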